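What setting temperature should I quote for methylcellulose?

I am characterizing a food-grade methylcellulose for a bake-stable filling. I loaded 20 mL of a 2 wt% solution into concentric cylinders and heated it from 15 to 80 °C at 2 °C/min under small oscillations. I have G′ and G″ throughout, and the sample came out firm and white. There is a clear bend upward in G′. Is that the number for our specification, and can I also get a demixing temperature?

Best answer: Hold off on quoting it, because the bend may move with heating rate and may come before setting.

Most people expect a quick ramp to read high. However, a sensor inside a bob that is warmed through the sample could trail the liquid and read low. The reading minus the true temperature is roughly rate × (sample lag time − sensor lag time). At your speed, a sensor 45 seconds behind would be 1.5 °C low. That explanation is unproven and labs disagree, so test your own fixture and material. The first step matters most.

1. Repeat at 0.2, 0.5, 1 and 2 °C/min, and plot the bend temperature against rate. Keep only the slow range where it levels off, going slower if necessary. Check the offset with a thermocouple in the liquid, especially as methylcellulose has slow kinetics of its own.

2. Reload each time, or give the sample a long cold rest, since associations are slow to dissolve.

3. Begin at 5 rad/s, then confirm that the slow-ramp bend stays put over 1–30 rad/s. Treat it as a pre-gel onset.

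4. For your specification, run isothermal frequency sweeps and find the temperature where tan δ = G″/G′ is independent of frequency. There, calculate n = 2δ/π with δ in radians. On slow ramps, gelation is where G′/cos(nπ/2) meets G″/sin(nπ/2). The unscaled crossover can miss by several degrees.

5. Measure clouding separately by turbidity. Its dependence on heating rate cannot be used to correct the rheometer.

6. Only if gelation precedes clouding, plot [G″²/(G′T)]^(2/3) against 1/T in kelvin. Fit the last straight stretch between those two events, because cluster growth alters the earlier slope. The line reaches zero at the reciprocal of the spinodal temperature, your estimated limit of stability against demixing. Compare it with any local G″ minimum.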